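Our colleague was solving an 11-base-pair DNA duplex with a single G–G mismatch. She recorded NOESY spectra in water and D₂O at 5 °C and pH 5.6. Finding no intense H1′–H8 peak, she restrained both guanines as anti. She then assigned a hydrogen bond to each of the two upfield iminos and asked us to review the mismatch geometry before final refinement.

Both sets of restraints should come out. Opposed guanines commonly form a Hoogsteen pair that switches between syn–anti and anti–syn. Switching can smear away the intense syn cross peak, so its absence does not establish anti. Her cold, acidic buffer also lets an unbonded imino remain visible.

Her starting model should connect the anti guanine's imino to the syn guanine's O6 and its amino group to N7, leaving the syn imino facing solvent. She should inspect the spectra for broad H8 lines and extra neighboring iminos, and derive no distances from broadened peaks.

The decisive addition is a duplex with N1-methylguanosine at one mismatch position, which should hold that residue syn. An aromatic carbon–proton spectrum should place its C8 about 4 ppm downfield of helical anti guanines, and its H1′–H8 NOE should approach cytosine H5–H6 in strength. The syn imino should vanish while the others stay nearly fixed. Widespread movement would suggest that the methyl imposed a different structure. This check matters because trapping has been demonstrated in few duplexes. If it passes, she should refine each orientation separately.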